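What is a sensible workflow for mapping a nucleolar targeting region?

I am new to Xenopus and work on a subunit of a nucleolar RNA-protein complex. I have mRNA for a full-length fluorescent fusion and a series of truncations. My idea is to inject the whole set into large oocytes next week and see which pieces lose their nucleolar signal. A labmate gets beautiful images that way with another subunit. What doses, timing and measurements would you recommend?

First find a cell type in which your full-length fusion accumulates, and hold back the truncations until you have one. If your subunit belongs to a stable core that assembles early, try embryos alongside oocytes. If it is dyskerin, go straight to embryos.

Your labmate's success may not transfer. Oocyte nucleoli are already built, and some residents probably hardly ever give up their places. Within the H/ACA complex, tagged Gar1 and Nhp2 concentrate there, but Dkc1 and Nop10 show no detectable buildup. Dkc1 does concentrate in the nucleoli of embryos, which are still making new complexes.

Here is how I would proceed.

1. Run Gar1 or fibrillarin as a positive control in each system.
2. Give oocytes about 1 ng of mRNA and allow one to three days. Isolate nuclei under oil. If nucleoplasmic glow hides the nucleoli, isolate some in oocyte Ringer's solution and let soluble protein leak out for 20 minutes.
3. Give one- or two-cell embryos 100–500 pg and look the next day, after gastrulation. That range is a rule of thumb, so settle on the least that gives a clear signal.
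4. Using only unwashed nuclei, subtract background and take the nucleolus-to-nucleoplasm intensity ratio. Anything around or under one is unenriched.
5. If the control works in oocytes but your intact, nuclear fusion fails, move it to embryos before changing the tag. Adding mRNA is unlikely to free any sites.
6. Once it localizes, alter partner-binding sites and disordered regions separately, making sure that your deletions spare the binding sites. Endogenous protein may hide a deletion's effect.
7. Test whether a diffuse mutant can still enter the compartment by giving it a red tag and an anti-GFP nanobody, then looking for recruitment by GFP-fibrillarin.

The evidence for these failures is thin, slow exchange is unproven, and embryos are known to solve the problem only for dyskerin. Trust your pilot, and use oocytes if your protein accumulates there.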